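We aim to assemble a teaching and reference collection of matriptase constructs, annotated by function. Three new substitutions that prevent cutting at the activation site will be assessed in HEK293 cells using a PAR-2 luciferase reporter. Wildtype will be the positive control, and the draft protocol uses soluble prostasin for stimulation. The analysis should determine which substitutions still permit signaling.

Annotations will rest on wells cotransfected with HAI-1 and active prostasin bearing its membrane anchor. The activation-site mutant R614Q signals under those conditions in HEK293 cells, while appearing inactive with soluble prostasin that stimulates wildtype. It is not established that other substitutions share this behavior, so all three will be tested both ways.

The two formats will share a plate and a constant HAI-1 input. Firefly-to-Renilla ratios will be assessed against corresponding wells that omit matriptase, with S805A matriptase, S238A prostasin and single-protease wells as negative controls. A response seen exclusively with cotransfection will count as activity that the draft protocol misses.

Why should delivery matter for R614Q? The zymogen may need prostasin held in the membrane, or it may need the continuous supply that expression provides. Both are only possible explanations, and the plan does not depend on choosing between them, because cotransfection meets either need. Any substitution that responds above its controls in that format will be catalogued as permitting signaling.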